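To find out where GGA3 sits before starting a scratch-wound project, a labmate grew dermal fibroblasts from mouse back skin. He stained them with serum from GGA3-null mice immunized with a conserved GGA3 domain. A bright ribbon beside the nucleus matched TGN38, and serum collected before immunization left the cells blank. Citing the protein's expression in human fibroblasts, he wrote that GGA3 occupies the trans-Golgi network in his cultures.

That ribbon may well be GGA1. Unlike human fibroblasts, mouse dermal fibroblasts have little or no detectable GGA3, but plenty of GGA1 in the same compartment. GGA3-null mice can produce GGA1-binding antibodies even though they express GGA1, and a bleed taken beforehand would miss them.

He should quantify all three GGAs in his cultures by blotting beside mouse brain and purified standards, then stain wild-type, GGA3-null and GGA1-depleted fibroblasts together. Unless the ribbon disappears without GGA3, he should withdraw the localization claim and use cells that demonstrably express it.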